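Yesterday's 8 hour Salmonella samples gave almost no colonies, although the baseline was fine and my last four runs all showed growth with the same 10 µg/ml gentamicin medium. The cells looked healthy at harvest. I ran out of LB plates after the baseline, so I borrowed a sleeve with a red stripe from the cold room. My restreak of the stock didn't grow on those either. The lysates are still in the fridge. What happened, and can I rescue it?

The borrowed plates are almost certainly the problem, since even your stock failed to grow on them. The red stripe probably marks an antibiotic, although colour codes vary between labs. A different medium or a bad batch is less likely. Ask the owner, and streak your stock on a red-striped plate and known plain LB side by side, which also confirms that the stock is alive.

You can probably rescue the samples, so replate today without waiting for that result. Salmonella generally survives a night at 4 °C, including in PBS with 0.1% Triton. Vortex the lysates well, make fresh dilutions and plate in duplicate on plain, well-dried LB, covering your usual range plus one dilution either side. If volume is short, use 10 µl spots. Keep the remainder cold until you have colonies.

Record the delay and treat the counts as provisional, because your baseline was plated fresh and storage may shift recovery. Comparisons between the stored samples will be more trustworthy than fold replication, unless you have mutants sensitive to detergent or cold.

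If the counts resemble your previous four runs, keep this as a flagged supporting run. If they remain low while the stock grows, repeat the infection, since you won't be able to separate storage losses from a real effect. There is no reason to change your gentamicin.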